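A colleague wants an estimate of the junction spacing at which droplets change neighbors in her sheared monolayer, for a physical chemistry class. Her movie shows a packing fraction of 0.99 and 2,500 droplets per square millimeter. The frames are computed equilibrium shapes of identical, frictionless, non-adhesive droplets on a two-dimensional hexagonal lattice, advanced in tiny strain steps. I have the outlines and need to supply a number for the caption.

Is there any reason to distrust the rule that an exchange starts when two junctions touch? There would be with footage of a real, confined emulsion of mixed droplet sizes. Contacts there can collapse with about a junction width of flat interface left, perhaps through friction or an instability, and I would have to measure the onset.

These frames, though, are calculated equilibria of an ordered lattice of identical, frictionless droplets. That is the ideal system for which the classical rule was derived. Its contacts shorten smoothly with strain until the junctions meet, so I can use the rule as it stands.

The separation of junction centers is ℓ = α√((1−φ)/ρ), with α ≈ 2.0. Putting in φ = 0.99 and ρ = 2,500 per square millimeter gives 2.0 × √(0.01/2,500) millimeters, or about 4 micrometers.

I'll send her that value. The caption should say that it is measured between junction centers, and that the flat part of the contact has shrunk to zero at that point.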